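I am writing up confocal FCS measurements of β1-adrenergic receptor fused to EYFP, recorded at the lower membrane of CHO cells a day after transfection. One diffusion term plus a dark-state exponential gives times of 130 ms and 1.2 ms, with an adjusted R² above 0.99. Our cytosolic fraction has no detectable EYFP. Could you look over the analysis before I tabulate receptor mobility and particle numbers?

I would test the dark-state assignment first. Receptor on intracellular membranes would be missing from your cytosolic fraction, yet it can diffuse through the cytoplasmic part of the focus in about a millisecond. Your fit would then inflate the dark fraction and surface count, even with an excellent R².

Begin by recording several cells at your usual pinhole diameter and at twice that diameter. If the 1.2 ms time is insensitive to volume, photophysics stands. If it grows, use:

G(τ) = G∞ + (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τm) + f/((1 + τ/τi)√(1 + τ/(s²τi)))]

Seed the membrane time τm at 130 ms, the intracellular time τi at 1.2 ms, and τT at 5–10 µs, keeping it far shorter than τi. Lock the focal aspect ratio s to its calibration. Let the offset G∞, apparent number N, dark fraction T and fast share f vary.

Next, compare both models' weighted residuals, and check that focusing upward into the cell increases f. Tabulate each coefficient as w₀²/(4τD), with w₀ the lateral radius. Report f as an amplitude fraction, since the pools may differ in brightness.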